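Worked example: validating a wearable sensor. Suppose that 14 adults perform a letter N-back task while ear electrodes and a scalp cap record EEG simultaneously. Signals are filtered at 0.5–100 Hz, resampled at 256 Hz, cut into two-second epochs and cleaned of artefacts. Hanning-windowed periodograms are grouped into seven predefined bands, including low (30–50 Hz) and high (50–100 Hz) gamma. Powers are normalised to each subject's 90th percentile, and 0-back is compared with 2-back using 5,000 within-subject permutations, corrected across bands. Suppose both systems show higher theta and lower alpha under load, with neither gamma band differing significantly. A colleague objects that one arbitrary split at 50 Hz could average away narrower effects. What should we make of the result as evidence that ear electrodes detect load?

The colleague is right that broad bands can dilute narrow effects. Two-second epochs give bins 0.5 Hz apart, so low gamma pools about 40 bins and high gamma about 100. On a roughly flat spectrum, a 20% rise confined to 5 Hz would appear as only 5% in the lower band or 2% in the upper. Muscle activity and mains interference could obscure it further. However, theta and alpha each span only about 4–5 Hz and lie far below the split. Moving that boundary would leave their power unchanged, so the objection limits only the interpretation of the gamma null.

Nothing in the processing runs out of range. The Nyquist frequency of 128 Hz exceeds the 100 Hz cutoff, and each epoch holds roughly 8–16 theta cycles. Dividing by a subject's 90th percentile rescales both conditions without clipping them. Fourteen subjects allow 16,384 label swaps, and 5,000 permutations resolve probabilities to about 0.0002, well below a conservative corrected threshold of 0.007.

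A more relevant risk is that both systems register a shared artefact that varies with load. Residual blinks could add theta power, while jaw tension would mainly add power at higher frequencies. To explain the result, these would have to survive cleaning and move theta and alpha in opposite directions at both ear and scalp. That is much less likely than the familiar cortical response to working memory demand, and the lack of a detectable gamma rise weighs against a large muscle contribution.

The result is therefore good evidence that the ear electrodes detect the difference between 0-back and 2-back at group level, corroborated by the simultaneous scalp recording. Narrow gamma effects remain possible, but finding them would add to that evidence and would not undermine the theta and alpha findings.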